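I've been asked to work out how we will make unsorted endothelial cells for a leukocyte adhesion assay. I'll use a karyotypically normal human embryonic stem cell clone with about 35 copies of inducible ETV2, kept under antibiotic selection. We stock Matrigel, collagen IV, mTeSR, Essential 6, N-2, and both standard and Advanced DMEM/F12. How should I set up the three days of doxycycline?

Most people would first worry about cells lacking the transgene, but this line is clonal and under selection.

What remains open is the liquid in which the switch gets thrown. It's tempting to treat that as mere life support when a transcription factor supplies the instructions. But cells respond to both, so a choice made for convenience can decide how mixed the product is.

If I reach for Advanced DMEM/F12 and make LaSR, I could end up with only about 30% endothelium, and be measuring adhesion mostly to something else. Staying in mTeSR would give perhaps 80%, whereas plain DMEM/F12 can exceed 90%. I couldn't have deduced that order, and its cause isn't known. Insulin by itself lowers purity, which makes Essential 6 and N-2 suspect too.

So I'll seed 200,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor, then move the nearly confluent sheet into insulin-free DMEM/F12 with only 1 µg/mL doxycycline. Since labs disagree about this effect, my first run will include mTeSR and LaSR wells, all scored for CD31 and CD144 on day 3. I won't add supplements when the plain wells thin out. Growth can wait until I replate on collagen IV in endothelial medium with B-27 and FGF2.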